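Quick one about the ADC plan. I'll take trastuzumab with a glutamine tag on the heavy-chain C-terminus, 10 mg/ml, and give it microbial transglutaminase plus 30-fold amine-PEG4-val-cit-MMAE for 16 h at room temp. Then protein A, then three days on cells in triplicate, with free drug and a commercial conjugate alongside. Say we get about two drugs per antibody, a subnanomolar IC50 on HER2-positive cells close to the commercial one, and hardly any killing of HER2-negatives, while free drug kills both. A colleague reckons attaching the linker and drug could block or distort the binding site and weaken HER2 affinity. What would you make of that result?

Microbial transglutaminase joins a primary amine to a glutamine side chain, but only where that glutamine sits in an accessible, flexible stretch it can accept. The native glutamines of a normally glycosylated IgG1 are poor substrates, so your linker goes essentially onto the tags, one per heavy chain. About two drugs per antibody is what you'd expect from near-complete reaction there, and the conditions are mild enough to leave the antibody folded.

That geometry largely answers your colleague's question. The tags are at the end of the Fc, while HER2 binds at the tips of the Fab arms, several domains and very roughly 10 nm away. The linker and drug extend only a few nanometres, and a small addition to the Fc tail has no likely route to reshaping the binding loops. To lose affinity, you'd need modification in or near those loops, which is a possibility with random lysine coupling, or substantial unfolding or aggregation, which is unlikely with just two PEG-linked payloads.

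The cell results fit this. Cell killing isn't a direct measurement of affinity, but badly impaired binding would be hard to reconcile with subnanomolar potency close to that of the commercial conjugate. Free drug kills both lines, so the HER2-negative cells are sensitive to MMAE and are being spared because the conjugate doesn't deliver it to them. Their survival also tells you that protein A left too little free drug or linker-drug to matter, and that little payload is released into the medium over three days.

I'd take the result at face value. You would have made a site-specific conjugate with about two drugs per antibody that binds HER2, is internalised and releases active MMAE, giving potent, HER2-selective killing in vitro. I wouldn't change the plan over the binding site.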